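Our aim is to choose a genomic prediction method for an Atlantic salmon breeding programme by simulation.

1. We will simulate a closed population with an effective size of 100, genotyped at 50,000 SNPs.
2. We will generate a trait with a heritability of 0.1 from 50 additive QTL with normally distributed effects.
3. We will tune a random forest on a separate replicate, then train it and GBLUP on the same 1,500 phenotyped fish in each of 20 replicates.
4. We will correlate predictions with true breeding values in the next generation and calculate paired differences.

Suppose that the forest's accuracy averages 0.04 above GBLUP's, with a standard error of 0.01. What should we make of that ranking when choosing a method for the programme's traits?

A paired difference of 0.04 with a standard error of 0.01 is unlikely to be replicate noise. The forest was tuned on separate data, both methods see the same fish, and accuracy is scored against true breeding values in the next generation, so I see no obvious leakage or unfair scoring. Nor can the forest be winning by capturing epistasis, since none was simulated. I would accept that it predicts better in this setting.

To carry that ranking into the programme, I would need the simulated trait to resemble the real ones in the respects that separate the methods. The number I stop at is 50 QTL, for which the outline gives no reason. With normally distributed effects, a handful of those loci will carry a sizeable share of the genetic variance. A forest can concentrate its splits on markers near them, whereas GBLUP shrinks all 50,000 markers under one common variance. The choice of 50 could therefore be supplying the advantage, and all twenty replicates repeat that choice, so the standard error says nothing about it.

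What would happen if the same heritability were spread over thousands of loci? GBLUP should change little, because it pools information across relatives and depends only weakly on how many genes are involved. The forest would lose the few strong regions that it can single out, so I would expect its lead to shrink and quite possibly reverse. That matters because growth and many disease resistance traits in salmon are likely to be highly polygenic, even though some traits have major loci.

I would therefore accept the advantage as real for a sparse additive trait, even with only 1,500 records and a heritability of 0.1, but I would not adopt the forest across the programme. Before choosing, I would repeat the paired comparison with 100, 500 and 5,000 QTL, retuning each time, and check how much variance the top regions explain for each real trait. GBLUP would remain the default, with the forest a candidate where a few loci carry much of the genetic variance.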